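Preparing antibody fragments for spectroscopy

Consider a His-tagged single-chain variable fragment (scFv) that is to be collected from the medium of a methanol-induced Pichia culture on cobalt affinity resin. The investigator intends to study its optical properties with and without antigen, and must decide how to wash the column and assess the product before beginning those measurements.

The customary approach is to wash with dilute imidazole and accept a single gel band as proof of purity, but a gel assesses only protein contaminants. Nanobodies from this host can pass that test while strongly yellow. At the bench, their pigment also withstands 1 M NaCl, Triton X-100 and anion exchange.

The detergent lauryldimethylamine N-oxide (LDAO) removes this color from divalent nanobody fusions on Ni-NTA without noticeably reducing recovery. An scFv on cobalt changes both protein and resin, so test a portion first.

Use 20 mM Tris, 150 mM NaCl, pH 8.0 throughout. Wash the loaded portion with 20 column volumes containing 20 mM imidazole, and split it. Treat one half with 20 volumes of 1% LDAO and the other with buffer. Rinse both with 30 detergent-free volumes and elute with 300 mM imidazole. Estimate protein by gel, as pigment may raise 280 nm readings. At equal concentrations, compare antigen binding and spectra blanked against elution buffer.

A concentrated control without absorbance at 350–500 nm makes LDAO unnecessary, and two inactive samples call for troubleshooting. If color persists, or binding or recovery drops, choose another separation. If the color goes and both are preserved, treat the whole batch.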